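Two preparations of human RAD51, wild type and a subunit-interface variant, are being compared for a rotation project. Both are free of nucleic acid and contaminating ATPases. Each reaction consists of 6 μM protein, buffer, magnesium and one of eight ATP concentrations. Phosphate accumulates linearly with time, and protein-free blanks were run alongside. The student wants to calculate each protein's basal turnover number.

Phosphate forms at kcat times the concentration of ATP-occupied sites. With simple saturation, the occupied fraction is [ATP]/(Km + [ATP]), giving v = kcat[E][ATP]/(Km + [ATP]).

In ssDNA-stimulated reactions, apparent kcat also depends on the DNA supply. It peaks around three nucleotides per protomer and then declines, so oversupply can obscure a variant's defect. These mixtures contain no DNA, and basal turnover is the goal, so that dependence never enters. Subtract the blanks, fit the slopes against ATP, and divide each Vmax by 6 μM. The results can be compared directly.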